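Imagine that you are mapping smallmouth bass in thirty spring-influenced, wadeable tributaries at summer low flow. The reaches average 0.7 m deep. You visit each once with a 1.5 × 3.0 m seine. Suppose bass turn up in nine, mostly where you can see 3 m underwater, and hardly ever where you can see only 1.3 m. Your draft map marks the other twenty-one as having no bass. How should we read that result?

A fish biologist would notice that every blank on this map comes from one small net in fairly clear water. In streams like these, snorkeling typically detects smallmouth bass two to three times as often as that seine, though in some regions the two find young bass about equally often. Perhaps the fish dodge the net, or perhaps it is just too small. Either way, your blanks do not establish absence.

Nor can you conclude that bass avoid cloudy reaches, because the seine itself detects fish less often there. So does a snorkeler, but a worse view does not by itself make the net better. Snorkeling may stay ahead down to about 1 m, although the evidence at that end is thin.

So go back and measure horizontal visibility with a Secchi disk. Where it exceeds 1 m, snorkel, and otherwise use capture. Cover 100–200 m between 0800 and 1800 hours, with one or two observers according to width. Move upstream at about 2 m per minute through all wadeable habitat. Where your mask won't go under, walk slowly and scan the bed. In unfamiliar streams, seine some sites afterward, especially the murkiest.

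Snorkelers miss fish too. One workable way to allow for that is to make two visits per site per season and fit an occupancy model. Let detection depend on method, clarity, depth, depth squared, velocity and temperature, plus species and region if you have several. Let species and habitat effects vary by method.

If your conclusions rest on absences in unfamiliar conditions, use both methods twice at 10–15 likely occupied sites, several with 1–1.5 m visibility. Alternate the order and verify some identifications by capture. Raise your cutoff if snorkeling wins only in clearer water, and keep the seine if it wins or finds fish that snorkeling misses.

For now, keep your nine presences and treat the other twenty-one as unresolved until you resurvey them.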